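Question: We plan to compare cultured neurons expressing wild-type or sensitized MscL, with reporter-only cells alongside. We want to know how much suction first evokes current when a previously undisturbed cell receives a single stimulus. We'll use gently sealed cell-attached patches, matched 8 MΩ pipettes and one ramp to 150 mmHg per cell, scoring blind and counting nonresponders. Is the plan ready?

Best answer: People will ask about endogenous stretch currents, but your reporter-only cells address those. The subtler issue is reading a sensor while its mechanical surroundings are still fresh, because their initial resistance can conceal its own sensitivity. In neuronal patches, probably through the cytoskeleton's action, early MscL responses are often partial and similar between variants. A mutation's advantage may emerge only in full responses after many pulls.

This becomes an error when the first response is taken as a measure of the channel alone. Your stated subject is an undisturbed cell meeting one stimulus, so whatever resistance the cell offers belongs in the answer. Working the patch repeatedly would alter the very state you want to describe. Run it as written, and report the values as first-stimulus thresholds, together with the fraction of cells responding.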